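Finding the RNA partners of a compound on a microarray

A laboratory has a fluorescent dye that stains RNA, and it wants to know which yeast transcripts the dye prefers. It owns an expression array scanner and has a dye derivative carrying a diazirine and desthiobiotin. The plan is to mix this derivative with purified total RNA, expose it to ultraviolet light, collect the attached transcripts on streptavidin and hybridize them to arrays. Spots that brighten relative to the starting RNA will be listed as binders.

An array reports whatever reaches the beads, so selectivity must be secured during crosslinking. Desthiobiotin or its linker appears to touch many RNAs weakly, and irradiation fixes those contacts permanently. The resulting background can bury a real binder, even one that free dye displaces.

The remedy is to introduce the tag after the light exposure. Replace it with a small terminal alkyne, and prepare a matching diazirine-alkyne without the dye. Incubate each with 5–10 µg of refolded RNA for 30 minutes, irradiate at 365 nm for 15 minutes and precipitate. Attach desthiobiotin azide by copper-catalyzed click chemistry, precipitate again, denature, capture and wash stringently. About half the material may be lost, which is a fair price for lower background.

Hybridize triplicates, score each spot against the dye-free control, and confirm candidates by competition.

Support for this practice comes from a single bacterial ligand–riboswitch pair. Before committing arrays, therefore, use RT-qPCR to confirm that the control recovers almost nothing and that any known binder is recovered more efficiently than two unrelated transcripts.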